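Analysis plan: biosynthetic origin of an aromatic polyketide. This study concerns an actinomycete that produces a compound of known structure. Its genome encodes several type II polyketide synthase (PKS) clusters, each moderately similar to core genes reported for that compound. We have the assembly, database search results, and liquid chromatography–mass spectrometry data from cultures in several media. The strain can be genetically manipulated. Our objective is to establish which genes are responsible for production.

The usual approach selects the cluster with the closest core genes, but their similarity follows ancestry more than final structure. The producer may score lower on every gene and lack a database hit to a structural relative. We will therefore use these scores only for shortlisting.

1. We will list the enzymes needed for the compound's distinctive decorations and search the whole genome by tblastn with characterized proteins. Hits will be judged by completeness and shared location.

2. Our primary hypothesis will be that the cluster containing those genes and a complete minimal PKS makes the whole molecule, whatever its rank. We will not retain a higher-scoring cluster as the backbone supplier. Cooperation will be considered only if a required function is missing or experiments demand it. If candidates share the tailoring genes and nothing else separates them, we will report the origin as unresolved.

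3. We will measure transcripts or proteins from all candidates under producing and nonproducing conditions. For silent clusters, we will overexpress SARP family activators in several media, with empty-vector controls.

4. We will inactivate the ketosynthase or chain length factor of the cluster that tracks production. Acceptance requires both loss of the product and restoration by complementation.

5. We will test sufficiency by expressing the complete cluster in another host, with and without its activator. Absence of product may reflect silence and will not by itself implicate a second cluster.

Throughout, we will monitor mycothiol-derived N-acetylcysteine adducts at the parent mass plus 163.03 Da, or plus 161.01 Da after oxidation. This modification is excluded from step 1 because its genes can lie elsewhere.

The strategy rests on limited evidence, and other laboratories' results are mixed. Anyone following this plan should check the prediction through steps 4 and 5. A near-identical match across a complete, experimentally verified cluster would still count as strong evidence.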